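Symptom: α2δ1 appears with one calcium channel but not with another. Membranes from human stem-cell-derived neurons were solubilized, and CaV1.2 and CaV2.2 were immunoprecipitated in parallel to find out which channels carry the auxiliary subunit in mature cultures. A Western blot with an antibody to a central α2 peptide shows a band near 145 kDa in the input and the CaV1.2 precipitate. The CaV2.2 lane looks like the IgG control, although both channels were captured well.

Probe both precipitates for the α2 N terminus and, separately, for δ1 before changing the lysis or washes. Each channel may carry a differently modified pool, and the central antibody may recognize only one. A bright input band does not show that the bound pool is detectable.

Run the reduced eluates on replicate gradient gels with input and IgG lanes, and transfer to 0.2 µm PVDF. Look for α2 at 140–150 kDa and for δ1 somewhat above its sugar-free mass of about 17 kDa, using secondaries that avoid IgG chains at those positions.

If both probes repeatedly exceed the IgG control, score CaV2.2 as associated despite the original blank. If all three antibodies are negative with good channel capture, report no detectable association. To distinguish poor recognition from low abundance, load equal N-terminal signals and try the central antibody again.

Evidence for this failure is limited, and interference by sugars is unproven. Test it by comparing PNGase F and mock digests. Only a recovered signal supports masking, since a size shift merely demonstrates glycosylation.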